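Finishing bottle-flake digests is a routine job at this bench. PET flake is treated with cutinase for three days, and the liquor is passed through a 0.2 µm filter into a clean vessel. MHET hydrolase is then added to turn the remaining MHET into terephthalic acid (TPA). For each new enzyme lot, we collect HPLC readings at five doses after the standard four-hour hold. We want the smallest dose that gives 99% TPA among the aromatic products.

Ordering a two-day dose comparison here would waste time. Free MHET hydrolase can slow ongoing PET breakdown before its late benefit appears, although reports vary and combined digestions need their own time courses. This liquor is filtered first, leaving no plastic to digest.

1. Divide TPA moles by summed TPA, MHET and BHET moles at four hours, because only purity remains at stake.
2. Take the lowest dose reaching 99%, since more wastes enzyme.
3. Repeat that dose on another aliquot to check reproducibility.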